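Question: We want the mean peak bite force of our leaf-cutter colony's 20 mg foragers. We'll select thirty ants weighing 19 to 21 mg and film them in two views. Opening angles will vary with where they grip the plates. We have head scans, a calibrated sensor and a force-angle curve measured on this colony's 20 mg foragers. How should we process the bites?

Best answer: You need to convert readings taken at different operating points, which raises the question of whether one conversion suits every subject. Where it doesn't, the mismatch is silently built into the final estimate. This matters in ant scaling work, because small workers probably reach peak force at wider angles than large ones. A single curve can then favour one end of the size range and send the exponent in the wrong direction.

For that to happen, sizes must differ, either among the animals or between them and the source of the curve. Yours are practically one size, and the curve comes from that size and colony.

So use the curve you have. Standardise each force for direction and contact position, divide by the curve's fraction of maximum at the filmed angle, and average across ants.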